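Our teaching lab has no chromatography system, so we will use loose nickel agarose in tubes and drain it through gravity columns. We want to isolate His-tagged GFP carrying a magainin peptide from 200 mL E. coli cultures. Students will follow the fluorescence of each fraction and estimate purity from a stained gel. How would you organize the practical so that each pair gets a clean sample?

Start the lysates the evening before class. Magainin is cationic, and such fusions can bind nickel poorly despite being soluble. Loose beads use the same chemistry as packed columns, so an untreated lysate could leave students with green flow-through and a dirty eluate. Overnight sarkosyl improves recovery, and with GFP fusions you can expect purity to roughly double or better.

Break the cells in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Add 1 mL of 2% sarkosyl to each 9 mL of unspun lysate, and rock gently for 15–18 hours at room temperature. Whether a cold room would serve equally well is unsettled.

In class, spin, bind the supernatant to the beads and wash. Approximate a gradient with rising imidazole steps up to 500 mM, all containing 0.2% sarkosyl. Dialyze against 166 mM sodium bicarbonate pH 8.0.

GFP stays fluorescent, but that does not show that the peptide works, so assay it separately after dialysis. Put the overnight incubation on the timetable.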